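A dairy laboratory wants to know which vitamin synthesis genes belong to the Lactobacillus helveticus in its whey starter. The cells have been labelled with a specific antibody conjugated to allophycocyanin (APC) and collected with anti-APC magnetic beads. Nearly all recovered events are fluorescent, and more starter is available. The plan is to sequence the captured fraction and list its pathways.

Consider how DNA reaches that fraction. The antibody binds the target, the beads bind the antibody, and the magnet holds everything connected to the beads. Captured DNA therefore includes that of any species adhering to the target, whose genes could be misassigned. Greater antibody specificity cannot break this connection, and washing removes only loose cells. Cytometry misses it because a mixed clump gives one fluorescent event.

The attachment appears to depend on surface proteins, which suggests a protease. The freed neighbours must then be washed away, which places digestion before the column.

After antibody and bead binding, wash the cells and remove the supernatant thoroughly, since serum inhibits trypsin. Incubate in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. Load the column in its magnet, wash three times, and elute off the magnet.

Fluorescence and capture can survive this, but the evidence is narrow. Compare treated and untreated halves, shorten digestion if recovery falls, and check purity by plating and sequencing before assigning genes.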